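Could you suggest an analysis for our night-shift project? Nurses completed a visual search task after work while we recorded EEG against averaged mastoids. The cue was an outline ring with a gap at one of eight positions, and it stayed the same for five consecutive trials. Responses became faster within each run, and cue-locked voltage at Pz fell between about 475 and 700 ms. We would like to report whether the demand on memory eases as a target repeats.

Late cue-locked voltages arise as people prepare to search, and their form depends on the cue. Object photographs can produce a frontocentral negative slow wave whose shrinkage raises voltage and mimics increasing effort. Your cues are gapped rings, so conventional late positive component (LPC) scoring applies.

Using a 200 ms pre-cue baseline, calculate each nurse's mean centroparietal voltage over 475–700 ms at each repetition. Run a repeated-measures ANOVA with Greenhouse–Geisser correction. A reliable decline, alongside the faster responses, supports the usual reading of falling memory load or anticipated effort.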